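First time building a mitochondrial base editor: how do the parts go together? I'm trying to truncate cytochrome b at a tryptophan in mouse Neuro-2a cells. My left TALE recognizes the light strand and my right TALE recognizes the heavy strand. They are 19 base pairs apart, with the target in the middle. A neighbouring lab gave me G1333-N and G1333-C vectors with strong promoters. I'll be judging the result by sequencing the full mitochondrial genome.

Use left TALE with G1333-C and right TALE with G1333-N. Your stop requires changing a heavy-strand cytosine, and G1333-C should go on whichever TALE recognizes the strand that lacks the target cytosine. Guess the other way and a perfectly good site may edit badly. Testing has been limited, so run the swap once to see the difference yourself.

Those strong promoters may also cause scattered mtDNA edits. If so, dial expression back with a ribozyme after the stop codon, a T2A link between monomers, or both. That can restore near-background levels, though possibly at some cost in target editing.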